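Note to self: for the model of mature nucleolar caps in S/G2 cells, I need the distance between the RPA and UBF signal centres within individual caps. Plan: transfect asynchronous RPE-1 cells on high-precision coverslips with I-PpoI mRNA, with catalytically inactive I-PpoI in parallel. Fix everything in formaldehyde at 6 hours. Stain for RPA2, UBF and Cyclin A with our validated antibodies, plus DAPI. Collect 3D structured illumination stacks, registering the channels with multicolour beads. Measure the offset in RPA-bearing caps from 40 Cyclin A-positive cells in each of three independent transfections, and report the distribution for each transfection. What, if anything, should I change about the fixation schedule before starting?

I need a distance within mature caps in S/G2 cells, so the fixation has to catch enough formed caps while those cells can still be identified. I am not trying to recover the order or speed of their assembly.

Delivering I-PpoI as mRNA introduces a lag and some variation in onset, but six hours should allow translation, cutting, nucleolar segregation and resection. Continued cutting means the breaks will differ in age. Still, choosing RPA-bearing caps selects structures that have already segregated and resected, and reporting distributions preserves the remaining variation.

The damage also activates checkpoints, and in RPE-1 cells sustained p53 signalling can eventually remove Cyclin A from G2 cells. That would worry me with an overnight incubation. At six hours I expect plenty to remain positive, and early losses would mainly reduce the eligible pool. Because I identify phase in each cell, synchronisation adds little, and a thymidine block would itself create replication stress and RPA foci. Transfection stress could disturb nucleoli too, but the inactive enzyme covers that.

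Formaldehyde retains soluble RPA as well as the bound protein, raising the background. Concentrated cap signals should nevertheless stand out, whereas pre-extraction could strip the Cyclin A that I need and disturb the geometry. Crosslinking may shift dimensions slightly, but fixing at another hour would not cure that.

The antibodies add some distance between protein and dye, though in roughly random directions, which should broaden each signal more than move its centre. The glass and mounting medium also act as optical elements, and colour-dependent displacement could mimic an offset. The precision coverslips and bead registration already address that reasonably well. None of this points to a timing problem, and a time course would spend imaging effort on a question my model does not ask.

I will keep the single formaldehyde fixation at six hours for both constructs and all three transfections. On the first set of coverslips, I will confirm that Cyclin A-positive cells show well-formed peripheral UBF caps with RPA before collecting the full stacks. I am fairly confident that the schedule needs no change for this measurement.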